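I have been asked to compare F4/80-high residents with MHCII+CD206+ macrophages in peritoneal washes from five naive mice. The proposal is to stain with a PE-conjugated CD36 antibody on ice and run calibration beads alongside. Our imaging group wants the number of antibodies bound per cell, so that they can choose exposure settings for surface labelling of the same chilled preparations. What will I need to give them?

These two subsets make me pause, because they are the pair for which CD36 gives a backwards answer about fatty acid uptake. The MHCII+CD206+ cells have less on their surface than the residents do, yet they accumulate more BODIPY C16 ex vivo. If anyone wanted to know which takes up more fat, I would have to feed the cells that fluorescent fatty acid and measure it.

The imaging group, though, needs to know how much antibody will bind to the outside of chilled cells. A cold stain measures exactly that. Even if some CD36 is held inside the MHCII+ cells, which is only a possibility, their surface label would not reach it either. I have no reason to add a warm incubation or an uptake assay.

I will keep the washes cold, use a saturating antibody concentration, and acquire cells and beads at identical settings. After subtracting each subset's background, I will convert the PE signal to antibodies bound per cell and send over both values for every mouse.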